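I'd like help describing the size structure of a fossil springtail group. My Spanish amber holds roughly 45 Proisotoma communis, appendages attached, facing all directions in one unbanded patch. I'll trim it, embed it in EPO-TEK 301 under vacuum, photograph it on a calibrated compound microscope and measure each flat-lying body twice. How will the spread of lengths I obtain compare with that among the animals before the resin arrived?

Resin traps animals as small as springtails almost on contact, then hardens around the cuticle and preserves their outlines at close to life size. Vacuum embedding in epoxy fills cracks and improves the view without appreciably resizing the inclusions. Measuring only flat-lying bodies avoids foreshortening, and since orientation should depend little on length, it mainly costs you sample size.

The question for a cluster is whether these animals were ever together. Could successive flows have collected them at different times, or swept up dead bodies? Separate flows normally leave bands or drying surfaces, while transported carcasses tend to lose appendages and line up with the flow. Your patch is unbanded, with intact animals facing all directions, which points to a living group caught in one event.

Your spread of lengths should therefore closely match that of the animals at that spot just before the resin arrived. Slight shrinkage would affect them in similar proportion, and measurement error, which your duplicates will quantify, should be small beside the differences between juveniles and adults. With fewer than 45 measurable bodies, the extremes will be less certain than the middle of the distribution.

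Measure along the midline from the front of the head to the abdominal tip, excluding antennae and furca, and average each pair of readings. Report the number measured, mean, standard deviation, range and a histogram as the size structure of that group.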